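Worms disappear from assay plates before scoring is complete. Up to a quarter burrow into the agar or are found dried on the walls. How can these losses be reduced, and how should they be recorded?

Most losses can be prevented with intact agar and a small, central lawn, since worms burrow through breaks in the surface and climb walls when hungry or repelled.

1. Pour bubble-free plates with 2 to 2.5% agar, discard any with cracks, and avoid nicking the surface when picking.
2. Keep the lawn at least 1 cm from the wall, with enough food to last. About 30 to 50 worms suits a 6 cm plate.
3. Use evenly dried plates, let them reach temperature before loading, and minimize transfers.
4. If climbing continues, ring the agar edge with palmitic acid (10 mg/mL in ethanol) and let it dry before adding worms. Treat all groups alike.

Record each loss by plate, time and cause (burrowed, dried or missing). Censor the animal at the last time it was seen and scored as unaffected, so that it contributes to the Kaplan-Meier curve until then. Do not count it as dead or paralyzed, although a worm that reached the endpoint before vanishing remains an event. Report starting numbers, events and censored animals for each group.

Compare losses between groups too, because a repellent treatment can selectively remove the most mobile worms and bias the curve. If they differ, check whether the conclusion holds when lost worms are treated first as affected and then as unaffected throughout. Until losses fall, start with a third more animals.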